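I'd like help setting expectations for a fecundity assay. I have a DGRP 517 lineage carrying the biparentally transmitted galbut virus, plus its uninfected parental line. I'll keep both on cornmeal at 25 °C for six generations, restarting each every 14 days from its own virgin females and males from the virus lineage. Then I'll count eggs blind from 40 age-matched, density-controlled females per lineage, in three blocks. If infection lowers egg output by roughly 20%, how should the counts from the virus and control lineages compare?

The step that matters most is where the fathers come from. As you describe it, both lineages are restarted with their own virgin females and males from the virus lineage. That would be a sensible way to match nuclear backgrounds for a strictly maternally inherited agent such as Wolbachia, but galbut virus also passes through fathers, so your control females will be mated to a source of infection every generation.

For the control to stay useful, paternal transmission would have to be almost absent. For galbut it is highly efficient, so most of the control offspring are likely to be infected after the first cross. Even at only 50% transmission per generation, with infected mothers passing it on reliably, six rounds would leave roughly 2% uninfected. Blinding, density control and blocking cannot restore the missing contrast.

You should therefore expect about the same egg counts in both lineages, a ratio near 1 instead of 0.8, with both about 20% below truly uninfected flies. If uninfected females would lay 50 eggs in your window, both groups would lay around 40, and a real cost would look like no effect.

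Maintain the control with its own uninfected males instead. Since both lineages derive from inbred DGRP 517, their backgrounds should already be close. If you want to backcross, use males from the uninfected parental line for both, letting the mothers carry the virus in the infected lineage. Check individual flies by RT-qPCR before the assay, and if the crosses have already begun, restart the control from a verified clean stock. With that change, the virus lineage should lay about 80% as many eggs as the control.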